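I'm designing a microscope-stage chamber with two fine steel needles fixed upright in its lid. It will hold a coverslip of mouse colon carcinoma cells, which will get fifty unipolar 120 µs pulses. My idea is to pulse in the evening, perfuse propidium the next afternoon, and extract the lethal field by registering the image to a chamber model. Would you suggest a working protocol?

Your image will record where stained cells lie when the dye arrives, and the model will translate that boundary into a field. As in ordinary wells, the boundary reaches farthest at 2–4 hours and can withdraw afterward, pushing the estimate upward. Lethal trains of 120 µs pulses also cover a fine cathode with bubbles that your model won't contain.

Fit the lid with hollow stainless tubing, 1.2 mm for the cathode and 0.5 mm for the anode, at 2.2-mm center spacing. Model the finished chamber at 1 V. Use two voltages on separate coverslips, targeting boundaries 0.3–1 mm from the anode, and perfuse 75 µM propidium within that early window. Read outward from the anode center, perpendicular to the electrode line, and scale the boundary's modeled field by your voltage.

Groups report differing outcomes, so use your microscope to look for gas at your heaviest dose, and compare early, 24-hour and unpulsed coverslips. Move later if lesions grow, and verify death by another assay if they shrink. To begin, pulse in the morning and image three hours afterward.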